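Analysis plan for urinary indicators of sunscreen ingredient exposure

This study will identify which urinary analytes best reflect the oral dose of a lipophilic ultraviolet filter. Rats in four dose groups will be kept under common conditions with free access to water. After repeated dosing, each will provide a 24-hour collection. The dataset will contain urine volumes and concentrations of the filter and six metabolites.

Concentration will be the primary measure. Dilution may contribute little under these conditions, so multiplying by an error-prone volume could weaken most dose relationships. Even polar metabolites may lose fit or gain only hundredths in R². Because supporting evidence is sparse, each analyte will also be fitted as concentration × volume in the same animals, after checking whether volume depends on dose. We will bootstrap animals within dose groups and adopt amount only where the interval for the R² difference shows a convincing improvement.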